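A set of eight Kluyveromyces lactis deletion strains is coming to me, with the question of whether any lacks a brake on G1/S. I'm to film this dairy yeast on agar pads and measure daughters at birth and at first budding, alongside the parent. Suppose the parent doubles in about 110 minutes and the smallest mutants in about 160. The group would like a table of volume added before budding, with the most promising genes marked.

The smallest strains would also be slow growers, and that alone could put them at the top of the table. Under exponential growth, log volume gain equals specific growth rate times time in G1. Ranking by gain assumes that a slow cell waits until it has grown enough. Saccharomyces cerevisiae daughters don't: at 30°C, on carbon sources giving doublings of 86–124 minutes, those born the same size average nearly the same G1, and the slower ones bud smaller.

That rule isn't established for other species or for growth this slow, so my plan has to start with a control.

First, I'll film the K. lactis parent in our usual medium and in one that slows it to match the slowest mutant. I'll compare G1 durations among daughters of like birth size. If they shift, minutes are confounded here too, and I'll enter the slow mutants as unresolved.

Second, I'll track at least 100 daughters per strain, keeping birth and budding times as well as volumes.

Third, I'll match sizes, since a strain with smaller newborns could have a longer overall G1 for that reason alone. One serviceable recipe is to take the birth-size range containing 80% of each strain's daughters and split the mutant-parent overlap into ten equally wide bins. I'll calculate mutant minus parent median duration in each and average the ten values.

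Fourth, I'll compare gain in those bins. Less time with less gain suggests a missing inhibitor. Less time with normal gain is probably a false hit. Less gain alone is what I'd expect from slow growth. More time suggests a missing activator, though it is ambiguous in a very slow strain that also gains less.

The table will carry doubling time, size-matched minutes and size-matched gain. Provided the parent's timing holds steady, I'll mark the strains that fall on both scores and refilm them with at least 300 daughters each.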